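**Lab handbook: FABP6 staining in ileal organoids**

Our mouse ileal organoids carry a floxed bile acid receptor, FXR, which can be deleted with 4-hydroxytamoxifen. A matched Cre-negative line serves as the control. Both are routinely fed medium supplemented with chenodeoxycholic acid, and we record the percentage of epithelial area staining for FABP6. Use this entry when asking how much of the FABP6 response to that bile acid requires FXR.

1. Withdraw the bile acid before deleting anything. Routine medium has already induced FABP6, and expression carried past deletion would resemble an FXR-independent response. Extra waiting after deletion may not clear it.
2. Confirm in controls that staining falls on withdrawal and returns on resupply. Timings are not established for these cultures, so use this check to choose both intervals. Do not proceed unless both changes occur.
3. Treat both lines with 4-hydroxytamoxifen while FABP6 is low, and verify deletion. Cells that escape it will still respond normally.
4. Only now return bile acid to half the wells of each line. This tests fresh induction and restores the control signal, since two unstimulated lines would both look dim. Give the other wells vehicle to provide baselines.
5. Stain everything together, including continuously supplemented controls. If resupplied controls fall short of these, lengthen the resupply period.
6. Subtract vehicle from resupplied signal within each line, and report 1 − (knockout increase / control increase). Label this as dependence of induction, because established expression may be sustained differently.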